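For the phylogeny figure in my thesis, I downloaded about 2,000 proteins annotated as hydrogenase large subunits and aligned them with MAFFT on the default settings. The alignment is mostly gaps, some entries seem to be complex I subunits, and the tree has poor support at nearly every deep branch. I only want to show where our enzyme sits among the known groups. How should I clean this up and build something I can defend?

I'd start again with 100 to 200 curated references, since you only need to place one enzyme. Your download probably mixes fragments, unrelated hydrogenase classes and complex I NuoD subunits, which are true homologues of NiFe large subunits and often misannotated.

1. Classify your sequence with HydDB for a provisional subgroup. Assuming it is NiFe, exclude FeFe and Fe-only enzymes, which are not homologous.
2. Take three to five HydDB references per subgroup across groups 1 to 4, adding well-characterised enzymes and 10 to 20 close relatives of yours.
3. Remove fragments and check for the two cysteine pairs that bind the metals, one near each terminus. NuoD lacks these. Reduce redundancy with CD-HIT at about 90% identity, keeping your enzyme and the characterised ones.
4. Align with MAFFT L-INS-i (`--localpair --maxiterate 1000`), or E-INS-i if long insertions cause trouble. Check by eye that the cysteines line up.
5. Trim with trimAl using `-gappyout`, expecting to keep a few hundred columns.
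6. Run IQ-TREE 2 with `-m MFP -B 1000 -alrt 1000`. Treat branches as well supported when ultrafast bootstrap is at least 95 and SH-aLRT at least 80.
7. Repeat with the untrimmed alignment and confirm that your enzyme stays in the same clade.

Show the tree unrooted, or state that it is midpoint rooted for display, because a distant NuoD outgroup can distort it. In iTOL, colour the groups, collapse distant clades and highlight your enzyme.

Some deep branches will probably remain weak, which is normal for this family. Your claim only needs good support for the clade containing your enzyme. If that is also weak, build a second tree of just its group with denser sampling, and check whether the neighbouring genes fit the assignment.

Save the accessions, software versions and number removed at each filter as you go, since these make the figure defensible and practically write your methods section.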